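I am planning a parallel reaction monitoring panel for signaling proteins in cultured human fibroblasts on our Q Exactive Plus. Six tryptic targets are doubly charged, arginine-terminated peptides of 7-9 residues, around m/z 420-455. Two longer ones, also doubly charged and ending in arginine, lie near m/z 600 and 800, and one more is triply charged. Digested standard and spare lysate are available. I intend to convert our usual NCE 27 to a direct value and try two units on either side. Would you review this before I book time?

Move the search much lower for your six short peptides. The conventional formula for doubly charged ions is CE ≈ NCE × (m/z ÷ 500) × 0.9, where CE is direct collision energy and NCE is the normalized setting. It gives about 21, so you would be testing roughly 19-23. On your instrument, such peptides usually produce the most fragment signal at 10-12. You would be picking among three settings that are all too high.

1. Prepare enough standard for repeated, equal injections. About 50 fmol each is a reasonable amount.
2. Set the method to direct CE and make the first injection at 10, the instrument minimum.
3. Raise CE by 2 with each injection. Plot a consistent score for every peptide, such as the total peak area of its ten most intense fragments, and stop once that score has clearly turned down.
4. Assign each peptide its own best energy. Many short peptides decline from the first point. For those, use 10 and state that the maximum lies at the instrument limit.
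5. Carry the series further for the longer targets. Expect an optimum of about 16 near m/z 600, and 25 or above near m/z 800. Search broadly for the triply charged precursor, since m/z is a poor guide to its optimum.
6. Acquire a separate NCE series that includes 27, and compare measured signals without converting the settings. Direct CE nearly always has the higher maximum, although an occasional peptide prefers NCE. Retain NCE 27 wherever nothing surpasses it, as can happen at 12-14 residues.
7. Examine the chosen fragments in digested fibroblast lysate. If interference forces you onto another quantifier ion, select the energy at which that ion peaks.

Book time for the wider series, and enter 10 for each short peptide unless a higher setting delivers more clean signal.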